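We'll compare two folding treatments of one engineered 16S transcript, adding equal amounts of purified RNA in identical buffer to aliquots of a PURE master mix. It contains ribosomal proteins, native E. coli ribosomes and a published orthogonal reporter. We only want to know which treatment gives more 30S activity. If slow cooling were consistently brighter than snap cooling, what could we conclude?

Unequal transcription would be most people's first objection, but you are adding equal amounts of finished RNA. There is also a second potential source of signal in each tube, and such sources can be mistaken for the one under study. Native ribosomes can read an orthogonal reporter and inflate apparent assembly. Labs find anywhere from no leak to about 10% of normal expression, so anyone claiming a yield should check it locally and, if necessary, consider complementing both the standard strong Shine–Dalgarno sequence and its partner.

To reverse a ranking, however, that contribution would have to favour one treatment. Your aliquots have the same native ribosomes and reporter, and neither undergoes the treatment. Leak may well lift both readings, but it leaves their order intact. You could conclude that slow cooling gives more activity under these conditions, so run the comparison with the pair you have.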